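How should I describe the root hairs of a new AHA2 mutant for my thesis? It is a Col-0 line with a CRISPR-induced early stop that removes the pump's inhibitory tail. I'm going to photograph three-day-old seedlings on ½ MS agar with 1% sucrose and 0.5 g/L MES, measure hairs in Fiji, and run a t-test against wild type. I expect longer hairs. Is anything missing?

You also need plates with 10 mM MES. On your recipe, expect shorter hairs than wild type, because AHA2 truncation roots acidify the lightly buffered agar. On the stronger buffer, such lines have longer hairs than wild type.

Sow both genotypes on both media, each starting at pH 5.7 with the same potassium. Measure full-length hairs at one age, and replace the t-test with a genotype-by-buffer interaction test on seedling or plate averages. If the gap closes or flips, show both media and write that the phenotype depends on buffering.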